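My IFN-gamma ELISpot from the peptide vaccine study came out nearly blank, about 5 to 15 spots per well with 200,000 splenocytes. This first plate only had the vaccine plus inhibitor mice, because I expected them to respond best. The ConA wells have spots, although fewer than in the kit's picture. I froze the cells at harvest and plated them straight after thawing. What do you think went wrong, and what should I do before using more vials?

My bet is poor cell recovery from plating straight after thawing, since ConA should give nearly confluent wells. Less likely are weak detection, a peptide problem, or a truly low response, including suppression by the inhibitor.

Pilot one vaccine-only vial and one combination vial. Thaw quickly into warm medium with DNase, wash, rest overnight and recount, aiming for over 80% viability. Plate 200,000 and 400,000 live cells with vehicle, peptide at 2 to 10 micrograms per mL, or ConA. Include fresh naive splenocytes.

If only fresh cells give strong ConA responses, freezing damaged yours, and you may need freshly harvested vaccinated spleens. If all are weak, check the ConA and detection reagents. If only vaccine-only cells respond to peptide, suspect the inhibitor and confirm across mice. If neither responds despite strong ConA, try fresh peptide before blaming the vaccine.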